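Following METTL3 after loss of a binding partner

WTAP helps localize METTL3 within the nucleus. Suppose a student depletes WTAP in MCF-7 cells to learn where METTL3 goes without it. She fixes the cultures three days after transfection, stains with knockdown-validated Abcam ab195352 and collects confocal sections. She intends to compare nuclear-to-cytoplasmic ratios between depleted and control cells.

Her first step should be to repeat the staining with Proteintech 15073-1-AP. The Abcam reagent detects both pools on westerns but barely stains the cytoplasmic one, so relocation can resemble simple nuclear loss. Knockdown validation tests only the signal that is present.

Select a dilution that distinguishes control from METTL3-depleted cells in both nucleus and cytoplasm. Include a positive control, such as breast cancer cells exposed to 5 mM aspirin plus 3 mM nicotinamide for 24 hours. For each condition, blot whole-cell lysate and both fractions for METTL3 and purity markers. Where possible, also express tagged METTL3 in METTL3-depleted cells and verify that both stains report the same movement.

When the positive control shows cytoplasmic staining, divide each cell's background-subtracted nuclear mean by its background-subtracted cytoplasmic mean. Report both means too, and expect agreement with fractionation in direction only.

This advice rests on one laboratory's work, so check every new lot and cell type. Without the replacement antibody, rely on fractionation blots.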